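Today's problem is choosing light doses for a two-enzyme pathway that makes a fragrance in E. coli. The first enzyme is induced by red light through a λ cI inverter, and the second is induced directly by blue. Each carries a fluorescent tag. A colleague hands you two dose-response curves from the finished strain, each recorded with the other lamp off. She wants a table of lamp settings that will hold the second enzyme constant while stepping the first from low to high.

You might pick one blue dose from her curve and simply vary red. But ask what the cells contained when she recorded that curve. With red off, the inverter was making plenty of cI, which can depress even a circuit with no designed cI target. Adding red lowers cI, so your supposedly constant enzyme may climb. Burden would have you expect a fall.

Begin by writing the expected level of every intermediate regulator beside each lamp combination. Wherever cI is high, pencil in less of the second enzyme.

Next, look for shared repressors. She has only one inverter. With two cI inverters feeding one pool, either enzyme would need both lights for strong expression.

Now measure both tags over a red-by-blue grid, zeros included. For pulses, average intensity is peak intensity times the fraction of time on. Sample dim red, because bacteriophytochrome circuits can be half-activated at 1–2 µW/cm², and check whether strong blue activates that sensor too.

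Call the second tag's background-corrected fluorescence per OD P. At a fixed inducing blue dose, compute R = P(red on) / P(red off). Above one points toward repressor-associated suppression, and below one toward burden. Near one, you may have independence or two effects cancelling.

Then repeat with the same red sensor minus the inverter. If the dependence vanishes, the inverter is implicated. That version responds backwards and may peak about sevenfold lower, so its load differs. You could also delete only the first enzyme and its tag, which should preserve suppression while removing their burden. A cI unable to bind DNA would test whether binding matters. Those last two checks are untested proposals.

The evidence covers one strain, some pairings show no interference, and a costly enzyme may make burden dominate. So build her table from your measured grid, choosing for each red dose the blue dose that gives the target P.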